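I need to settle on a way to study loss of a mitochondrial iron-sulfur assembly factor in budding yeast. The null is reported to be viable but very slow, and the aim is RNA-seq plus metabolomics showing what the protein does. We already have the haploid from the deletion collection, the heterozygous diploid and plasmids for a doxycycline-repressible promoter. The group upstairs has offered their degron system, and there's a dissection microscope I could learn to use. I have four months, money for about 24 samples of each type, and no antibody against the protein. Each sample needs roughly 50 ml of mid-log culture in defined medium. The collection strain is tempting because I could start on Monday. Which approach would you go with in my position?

I'd use the degron, assuming it can reach your protein. Rapid depletion separates direct effects from the iron overload, mitochondrial DNA loss and suppressors that accumulate in nulls. However, standard auxin degrons need the proteasome, so for a matrix protein, as most of these factors are, go with doxycycline repression.

- Replace the promoter, add a C-terminal tag, and confirm normal growth on glycerol.
- Pilot 2 to 10 µg/ml doxycycline, following the tag, aconitase activity and FET3 induction.
- Collect four replicates at four times, from untreated to early slowing, plus the parent with and without doxycycline. That makes 24, with each culture supplying both assays.

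If depletion isn't working by week six, dissect the diploid and use fresh nulls, with rho-zero controls if they lose mitochondrial DNA. Keep the collection haploid for practicing extractions.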